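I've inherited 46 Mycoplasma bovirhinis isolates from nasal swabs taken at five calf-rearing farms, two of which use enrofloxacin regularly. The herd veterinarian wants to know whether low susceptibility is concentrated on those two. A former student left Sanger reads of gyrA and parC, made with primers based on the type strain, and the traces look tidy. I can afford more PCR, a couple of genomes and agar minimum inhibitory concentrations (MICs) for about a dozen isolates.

I can't score the farms from these reads yet. This species often carries parC′, a homolog only about three-quarters identical to ParC as protein, usually alongside ordinary parC. The student's primers could read wild-type parC perfectly while missing a Ser80 change in parC′. That could cost me about half the mutants.

First I'll find the homologs by searching field genomes with ParC, using tblastn and genetic code 4. I'll keep divergent hits, separate out GyrA, and expect at least 95% identity within each ParC type. If parC′ doesn't appear, I'll sequence the genome of an isolate with a high MIC but wild-type or unamplifiable parC.

Next I need separate pairs for gyrA, parC and parC′, giving 450–550 bp products across GyrA codons 70–90 and ParC codons 67–87, in Escherichia coli numbering. Those stretches are conserved, so the 3′ ends belong on flanking differences. Sequencing products from an isolate with both homologs will confirm specificity.

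Then all 46 get all three reactions, from cloned cultures. Mixtures could combine different strains' mutations, and parC′ primers can pick up M. verecundum. With working controls I can accept one absent homolog, but losing both invalidates the test.

I'll call low susceptibility for a GyrA Ser83 change plus a Ser80 change in either homolog or both. GyrA changes alone are too common to help. Higher susceptibility requires every ParC homolog present to be wild type. Anything else, such as GyrA Glu87 with ParC′ Ser80 changes, needs an MIC.

Finally, I'll spend the remaining MICs on a subset including ParC′-only Ser80 mutants and predicted susceptibles. Slight overlap around 2–4 µg/mL is expected, but an unexplained high value sends me looking for another copy. This check matters because the parC′ link is an association from Japan without functional proof. The veterinarian will get predicted MIC groups, with a note that clinical breakpoints aren't established.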